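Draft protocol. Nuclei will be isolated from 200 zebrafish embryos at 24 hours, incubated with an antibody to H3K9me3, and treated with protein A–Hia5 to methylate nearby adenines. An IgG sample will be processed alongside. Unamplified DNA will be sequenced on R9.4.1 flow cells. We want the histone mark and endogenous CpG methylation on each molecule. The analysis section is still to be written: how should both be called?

Comments. Your label and your endogenous mark will be read from the same electrical trace, often a few bases apart. Software that lists two outputs does not necessarily cope with both at once, probably because overlapping effects create signals it cannot recognise.

The tempting choice here is Megalodon's all-context model, which loses much of its CpG accuracy on adenine-methylated reads. I would suspect the same in zebrafish, chiefly within H3K9me3 domains. The error could run either way, and could invent or obscure a relationship between the marks. Hidden Markov model callers keep their CpG accuracy even without modelling 6mA, so I suggest the following.

1. Basecall with Guppy's standard high-accuracy model and align with minimap2.
2. Call CpGs with Nanopolish or nanoHiMe. Count log-likelihood ratios of 1.5 or more as methylated and −1.5 or less as unmethylated, and omit intermediate calls.
3. Call 6mA separately with nanoHiMe in windows of about 50 bp. Start at a log-likelihood ratio of 32, and adjust it by comparing antibody and IgG samples within peaks.
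4. Confirm the transfer to zebrafish against bisulfite data, inside and outside labelled domains separately.
5. Join the CpG and 6mA calls by read identifier and position.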